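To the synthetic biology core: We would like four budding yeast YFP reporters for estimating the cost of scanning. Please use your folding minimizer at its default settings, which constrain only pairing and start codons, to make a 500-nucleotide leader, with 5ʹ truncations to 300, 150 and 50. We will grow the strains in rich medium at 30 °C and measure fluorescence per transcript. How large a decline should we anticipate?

Thank you for the request. Any forecast has to allow for the fact that your constructs differ in how much machine-selected sequence they contain. Properties left unconstrained in a design seldom stay neutral. They shift to serve the objective, and their consequences then grow with every segment added.

For a folding minimizer, base composition is what shifts, and it can yield many short cytosine-rich motifs reported to lower yeast initiation. Your longest reporter would have the most. The truncations would also place four different sequences next to the cap. As specified, a fall of around eightfold would not surprise us, but much of it would probably be unrelated to scanning distance. We cannot say how it would divide between motifs and cap effects.

With both controlled, anticipate nearer twofold, bearing in mind that this guide comes from a single reporter under normal growth. We therefore recommend changing the defaults so that repressive motifs cannot build up and imitate a length effect. We would exclude them throughout, junctions included, lock the first 45 nucleotides and the start context, and shorten only the interior. You would receive pairing probabilities and motif counts for each construct before synthesis. If the measured curve is still much steeper than twofold, or flattens or rebounds, send it back to us, and we will search the added segments and rebuild suspect ones at the same length.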